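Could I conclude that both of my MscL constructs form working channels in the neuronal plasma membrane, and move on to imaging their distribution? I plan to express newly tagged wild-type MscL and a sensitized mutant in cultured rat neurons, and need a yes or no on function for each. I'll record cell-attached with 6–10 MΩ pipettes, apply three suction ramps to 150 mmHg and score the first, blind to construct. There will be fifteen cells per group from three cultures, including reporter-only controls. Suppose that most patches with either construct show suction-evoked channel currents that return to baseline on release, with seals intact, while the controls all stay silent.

Suction stretches everything in the patch, so besides opening MscL it could activate native mechanosensitive channels or loosen the seal. Native channels should appear in the reporter-only neurons too, and those stay silent under the same ramps. A failing seal is a poor explanation for channel currents that vanish on release, leave the seal intact and occur only when MscL is expressed. Expression might conceivably induce an endogenous channel, but that is a strained alternative when both versions of a known tension-gated pore give the expected response.

Repeated ramps can draw membrane up the glass and detach it from the cytoskeleton, changing later responses. Scoring the first avoids that history, and blinding protects the judgment of marginal events. The narrow tips of 6–10 MΩ pipettes make small patches, which need more pressure to reach a given tension. That could have left wild-type MscL shut even at 150 mmHg and made a negative result ambiguous, but in the outcome described it opens in most patches.

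The glass itself adds resting tension by adhering to the membrane, so I would not translate these pressures into thresholds for an undisturbed neuron. Your question is only whether each construct can gate, and extra tension does not undermine that answer. Nor does sealing ordinarily give electrical access to internal membranes. With the cell-attached configuration intact, channels retained in the endoplasmic reticulum would not produce these currents.

The new tag could interfere with folding, assembly, delivery or gating, but these recordings test the tagged constructs themselves, and a response requires all four to have worked to a useful degree. Some protein may remain inside the cell, which is compatible with functional surface channels and is part of what the imaging will describe. Responses in most of fifteen cells per construct, drawn from three cultures, are ample for a qualitative answer.

On those results, I would conclude that both constructs form working mechanosensitive channels in the neuronal plasma membrane, and I would go straight on to imaging their distribution.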